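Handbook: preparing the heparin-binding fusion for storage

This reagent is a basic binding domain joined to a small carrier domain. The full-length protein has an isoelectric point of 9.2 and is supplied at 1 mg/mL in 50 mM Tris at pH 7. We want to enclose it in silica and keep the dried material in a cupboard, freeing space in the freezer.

1. Keep the Tris buffer. Poor capture is a concern when the whole protein is acidic or near neutral, but this entire fusion is basic, so the standard recipe suits it.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mL, since a small routine check risks little stock.
3. After an hour, centrifuge at 14,500 × g, wash with water, and assay both liquids to confirm that little protein remains.
4. Scale up, collect on 0.7 μm glass fibre, and check the filtrate for losses. Wash and dry for 24–48 hours to obtain storable powder.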